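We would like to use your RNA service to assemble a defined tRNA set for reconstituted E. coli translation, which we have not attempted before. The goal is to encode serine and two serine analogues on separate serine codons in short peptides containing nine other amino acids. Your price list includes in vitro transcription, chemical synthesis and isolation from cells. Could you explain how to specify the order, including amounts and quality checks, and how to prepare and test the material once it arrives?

We would start with in vitro transcripts for most of the set. You need thirteen tRNAs: an initiator, nine for the other amino acids, and three for serine and its analogues. Order all three as transcripts, since a native tRNA can invade a transcript's codon in the same box. Use AGC for serine and UCC and UCG for the analogues to minimise wobble overlap, and one codon for everything else. Seryl-tRNA synthetase ignores the anticodon, so put the analogues on orthogonal tRNA bodies and charge them separately with flexizyme.

Choose isolation from cells for lysine, glutamate and isoleucine tRNAs, if needed, because they depend on modifications to work well. Native initiator is convenient too, but have all isolated material checked for serine tRNA contamination. Chemical synthesis is mainly worth its cost when you need a modification at a specific position.

For each tRNA, send the full sequence including the CCA end, and flag any that don't begin with G, as these may need a cleavable leader. Request about 10 nmol (250 µg) each, and 30 to 50 nmol of the analogue carriers, plus the appropriate flexizyme. Specify gel purification, a denaturing gel image, concentration and intact mass. Ask for templates that suppress extra 3′ nucleotides, which prevent charging.

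On arrival, dissolve in RNase-free water at 100 to 250 µM and store aliquots at −80 °C. Refold transcripts by heating to 80 °C for two minutes, adding magnesium chloride to 10 mM at about 60 °C, and cooling slowly. Check charging, aiming for above 50% with synthetases and roughly 30% or better with flexizyme. Keep precharged tRNAs cold and near pH 5.

Use a tRNA-free translation system, starting with 1 to 3 µM of each ordinary tRNA, 5 µM initiator and 25 µM of each analogue carrier for 30 to 60 minutes at 37 °C. Confirm a serine-only peptide by MALDI, then each analogue, then all three together. Keep all three charged tRNAs present in these tests, since clean splitting depends on how they compete. If one loses its codon, raise its concentration relative to the others. Hyperaccurate S12 mutant ribosomes may help if misreading persists. Finally, omit each of the three tRNAs in turn. Persistent full-length product reveals misreading or contaminating tRNA, which often arrives with the ribosomes.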